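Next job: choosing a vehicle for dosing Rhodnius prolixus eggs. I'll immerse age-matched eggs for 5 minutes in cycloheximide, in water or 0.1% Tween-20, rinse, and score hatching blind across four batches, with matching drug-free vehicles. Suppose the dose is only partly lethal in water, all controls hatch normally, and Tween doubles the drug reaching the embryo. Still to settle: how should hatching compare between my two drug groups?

Let's follow the drug inward. Cycloheximide blocks protein synthesis, which the embryo needs to develop and hatch. The water dose kills only some eggs, so there is room for a stronger effect, and we are told that Tween doubles the amount arriving. That should carry more embryos past their tolerance.

Now suppose we reached the wrong conclusion despite normal controls. Could Tween itself be killing embryos by damaging membranes, and so imitate better delivery? It would have to cause appreciable mortality after five minutes at 0.1%, and that would show in our Tween-only eggs. They hatch normally, so we can dismiss this.

What those controls cannot see is a harmless degree of detergent injury that becomes lethal only when protein synthesis is blocked. However, Tween-20 is mild, the exposure is brief, the eggs are rinsed, and the embryo lies behind a chorion and waterproofing layers. Any such interaction is probably small beside a doubled dose. It would also lower hatching further, so it could exaggerate the benefit we credit to delivery without reversing the comparison.

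We might also miss a real difference if the survivors were almost impermeable or insensitive eggs, for which doubling achieves little. That would require a very flat dose response. Age matching removes a major source of such variation, and nothing here points to a resistant subgroup. We should just score long enough to distinguish delayed hatching from death.

We should therefore expect lower hatching with cycloheximide in 0.1% Tween-20 than with cycloheximide in water, with both below their vehicle controls. Twice the delivery need not mean twice the mortality or half the hatch, because the size of the drop depends on the slope of the dose response. On these assumptions, Tween is the better vehicle.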